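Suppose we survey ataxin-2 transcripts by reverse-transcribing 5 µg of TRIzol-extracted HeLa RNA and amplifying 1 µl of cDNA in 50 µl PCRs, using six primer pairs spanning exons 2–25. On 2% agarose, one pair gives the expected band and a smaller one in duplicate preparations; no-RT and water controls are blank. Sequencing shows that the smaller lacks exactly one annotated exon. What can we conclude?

RT-PCR copies spliced RNA, so primers flanking an optional exon give two products that differ by that exon's length. A deletion arising during reverse transcription or PCR could also give a shorter band, but it would be very unlikely to land precisely on both annotated splice boundaries. The band also recurs in duplicate preparations, and the blank controls argue against genomic DNA or reagent contamination.

We can conclude that HeLa cells contain an alternatively spliced ataxin-2 transcript that skips this exon, alongside the form that includes it. If the exon's length is a multiple of three, the predicted protein lacks an internal segment; otherwise, the downstream reading frame shifts.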